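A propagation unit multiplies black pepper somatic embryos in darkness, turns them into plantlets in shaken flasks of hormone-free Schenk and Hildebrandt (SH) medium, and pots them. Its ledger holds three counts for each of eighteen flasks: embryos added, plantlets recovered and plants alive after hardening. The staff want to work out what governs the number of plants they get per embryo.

An embryo must first convert and then survive, so yield = conversion fraction × survival fraction. Most embryos convert, leaving survival to dominate. Survival depends on roots, whose quality largely follows the conversion sugar. Sucrose at 3% leaves weak taproots, giving roughly 0.8 × 0.5 = 0.4 even with a charcoal rooting passage. Glucose builds thick taproots and brings both fractions near one. Therefore, replace all sucrose in the liquid SH with 30 g/L glucose and pot directly at about 30 days. The evidence is narrow, so first follow three flasks per sugar through hardening.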